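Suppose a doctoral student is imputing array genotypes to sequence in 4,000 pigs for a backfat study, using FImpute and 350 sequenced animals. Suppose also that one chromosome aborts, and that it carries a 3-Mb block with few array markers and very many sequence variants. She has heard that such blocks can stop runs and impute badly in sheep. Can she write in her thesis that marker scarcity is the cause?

No, she can offer it only as a candidate. The reason, and the procedure she needs, follow from how the data arise.

Sequence variants are called from reads aligned to an assembly. Imputation then uses an animal's array markers to choose matching reference haplotypes and copies in the alleles between them. If a block's variants are real, a handful of markers may be unable to tell its haplotypes apart. If duplicated sequence is misaligned or the assembly is wrong, the block could instead be full of spurious variants and contradictory haplotypes. Her counts would look the same under both accounts, and neither establishes why a program would halt. In sheep, a few megabases can indeed abort a FImpute chromosome, yet lopsided densities elsewhere pass through.

It follows that she must test the block by removing it. Removal also shrinks the job, so she needs a control.

1. She reruns the chromosome without the 3-Mb block.
2. She restores it and reruns without another block containing the same number of variants.
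3. If only the first rerun finishes, she excludes the block. With any other outcome, she examines memory, inputs and other regions.

Next, haplotypes are matched locally, so errors can cluster. A few bad megabases among a couple of thousand barely move a genome-wide mean. Completed sheep runs contain such stretches, and she should look for them in pigs.

4. She splits the sequenced pigs into five folds of 70, masks each to the array, and imputes it from the other 280.
5. She correlates true and imputed genotypes at every masked variant. For each non-overlapping 1-Mb window, accuracy is the sum of those correlations divided by their number.
6. She keeps but flags conspicuously low windows, using about 0.7 for orientation.

If the paired reruns single out her block, she should write that omitting it allowed the chromosome to finish, report it as unimputed, and assign no cause.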